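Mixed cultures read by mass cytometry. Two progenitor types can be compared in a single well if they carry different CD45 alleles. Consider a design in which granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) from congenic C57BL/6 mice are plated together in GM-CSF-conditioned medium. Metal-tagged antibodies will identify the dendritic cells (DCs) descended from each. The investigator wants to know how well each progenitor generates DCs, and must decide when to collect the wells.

Sharing a well does not synchronise the two lineages. DCs of MDP origin still peak within a week, and those of GMP origin only after a fortnight, so the customary one-week collection makes capable GMPs seem feeble. Since staining consumes the sample, prepare two sets of wells and count DCs by CD45 allele in each. Give the longer-running set a half change of GM-CSF medium every three to four days. Day 21 is a usable endpoint, if not necessarily the exact peak. Measure MDP output around day 7 and GMP output at three weeks.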